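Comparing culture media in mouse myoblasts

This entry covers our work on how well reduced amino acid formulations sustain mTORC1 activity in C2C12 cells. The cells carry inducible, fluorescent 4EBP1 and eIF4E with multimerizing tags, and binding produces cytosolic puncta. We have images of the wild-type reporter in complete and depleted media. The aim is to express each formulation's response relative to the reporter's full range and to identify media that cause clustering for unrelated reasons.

The customary reference for full signal is 4EBP1 T37A/T46A/S65A/T70A (4A), but in this type of reporter it can still gain puncta when mTORC1 is inhibited. It therefore sets the ceiling too low and makes real responses look nonspecific. Extra phosphorylation is the inferred cause. The evidence comes from one design in human cell lines, and labs do not all agree, so measure the 4A response in myoblasts.

1. **Make the upper reference by converting every 4EBP1 serine and threonine to alanine.** This is the essential change, because the additional sites are unmapped. Alanine replacement of the RAIP docking motif also gives constitutive puncta, with less supporting evidence.
2. Make the lower reference with Y54A/L59A. It disrupts eIF4E binding and should reveal aggregation that a saturated control would conceal. All positions here use human numbering.
3. Prepare a construct with the four major sites intact and the remaining serines and threonines mutated. A normal response shows that heavy mutation alone does not force clustering.
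4. Expose every construct, including 4A, to vehicle or 50 nM Torin1 for roughly 12 hours. Sensitivity depends on cell type, so establish dose and timing with wild type first.
5. Vary induction and compare cells of similar fluorescence, because expression affects clustering. Count about 50 cells in each of three replicates, calling those with more than ten puncta positive. Adjust this cutoff to your background. As a rough guide, expect 70–90% of inhibited wild-type cells to qualify.
6. **Approve the upper reference only if it is equally high with and without Torin1.** A rise means that it does not mark the maximum.
7. Blot endogenous phospho-S6K and phospho-4EBP1 for each medium that raises puncta, since phosphatases also influence the images. Do not dismiss a medium because 4A responds or because refeeding reverses the signal slowly. Most punctate cells can remain so three hours later.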